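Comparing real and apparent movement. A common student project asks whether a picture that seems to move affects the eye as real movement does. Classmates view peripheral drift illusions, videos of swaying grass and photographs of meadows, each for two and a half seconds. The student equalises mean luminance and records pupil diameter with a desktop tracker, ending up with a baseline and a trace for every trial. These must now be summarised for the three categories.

The choice of averaging window can decide the answer. Although the first second is often discarded as light reflex, responses to luminance-matched categories can differ after only 350-500 ms. An illusion may briefly narrow the pupil while other images widen it. Late samples capture the rebound and conceal the narrowing.

The primary score should therefore be mean diameter from onset to offset, minus baseline, calculated identically for all categories. Since a dip and its recovery can cancel, also regress diameter on time between about 400 and 650 ms and compare each viewer's slopes. A downward slope indicates constriction. Present whole traces, noting whether the conclusion survives removal of the first second. These timings are provisional and need checking in a pilot, especially if the images are brighter than the preceding screen.

Whether the constriction reflects perception is unsettled. Test it with non-illusory patterns of similar luminance, colour, shape, contrast and spatial frequency. Then use motion ratings gathered after recording to compare viewers who experienced the same picture differently, verifying that their gaze was similarly stable.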